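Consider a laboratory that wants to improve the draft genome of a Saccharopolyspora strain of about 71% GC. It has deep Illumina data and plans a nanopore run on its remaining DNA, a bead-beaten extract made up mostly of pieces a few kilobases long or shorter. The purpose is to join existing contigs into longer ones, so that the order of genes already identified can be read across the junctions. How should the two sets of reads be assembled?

A Unicycler hybrid suits this task. The program builds a graph from accurate short reads and uses longer reads to choose paths through it. A read that is too short to be of much use in an independent assembly can still cross a small repeat and connect two contigs.

There are occasions to distrust this design. Above about 70% GC, it can leave out whole gene clusters and so produce false absences. Laboratories differ in what they find, and claims of absence therefore require a strain-specific comparison with a long-read assembly and the raw reads. Here, however, the genes of interest are already in the draft, and the aim is to connect them. No conclusion rests on failing to find something. Moreover, reads from this fragmented extract would assemble poorly alone.

The standard procedure applies.

1. Trim adapters and poor-quality ends from the Illumina reads, keeping the pairs together.

2. Prepare the nanopore library without further shearing. Avoid severe size selection, which would discard much of the sample.

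3. Remove adapters and low-quality nanopore reads, but retain reads of modest length. A useful bridge need only span a repeat and anchor in unique sequence on both sides.

4. Run Unicycler in its normal mode with the paired short reads and the nanopore reads.

5. Compare the contig count and N50 with those of the original draft, and inspect the assembly graph. Repeats longer than the reads will generally remain unresolved.

6. Map the reads back and examine the junctions of interest, accepting those crossed by reads anchored on both sides.

7. Transfer the gene annotations to the joined contigs. Single-copy regions retain the base accuracy of the Illumina data.

The laboratory should adopt the hybrid as its improved draft and report gene order across the supported joins.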